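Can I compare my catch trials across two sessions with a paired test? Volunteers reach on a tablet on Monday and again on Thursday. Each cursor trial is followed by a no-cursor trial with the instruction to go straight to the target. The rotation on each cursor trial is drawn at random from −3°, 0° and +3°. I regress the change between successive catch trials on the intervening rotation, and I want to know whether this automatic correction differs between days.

Yes, estimate each volunteer's slope for each day and run a two-sided paired test. Catch trials mislead when people learn an aiming strategy, recall it sooner on their return, and carry part of it into reaches that should go straight. That requires a rotation predictable enough to aim against. Yours is tiny, random and zero on average, so there is no useful aim to remember on Thursday. Your slopes can be read as implicit corrections in the usual way. Report the mean difference with its confidence interval.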